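Dear colleague,

Gluconate is a bulky ion, yet it slips through an anion channel in neutrophils. Physiologists try to silence that channel by replacing chloride with gluconate and preventing the swelling that opens it. But exchanging the cell's contents with the recording pipette opens it anyway, and the leftover flow inflates the small currents they want to measure.

An obstacle has been mistaken for a complete barrier, in a measurement delicate enough for the difference to matter. Keep that in mind as we turn to your plan.

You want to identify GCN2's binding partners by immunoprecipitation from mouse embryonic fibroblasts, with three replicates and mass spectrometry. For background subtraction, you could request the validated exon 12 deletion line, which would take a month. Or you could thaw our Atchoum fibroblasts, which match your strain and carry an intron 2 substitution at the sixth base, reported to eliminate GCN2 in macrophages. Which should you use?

The second option also asks an obstacle to provide a zero. The weakened splice site corresponds to the gluconate, and your sensitive spectrometer to the recording amplifier. Every coding exon survives, and some usable message probably gets through. Any resulting GCN2 could carry its partners into your control, so you would subtract real interactions as background. The physiologist can add a blocker, but you need the protein itself gone.

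Request the deletion. Despite the macrophage report, Atchoum fibroblasts contain GCN2 with or without UV, although whether it works normally is unknown. When the cells arrive, run wild type, Atchoum and deletion on one membrane, probing for total GCN2. Expect a band in the first two, possibly fainter in Atchoum. Once the deletion lane proves blank with your antibody, use that line as the background for all three replicates.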